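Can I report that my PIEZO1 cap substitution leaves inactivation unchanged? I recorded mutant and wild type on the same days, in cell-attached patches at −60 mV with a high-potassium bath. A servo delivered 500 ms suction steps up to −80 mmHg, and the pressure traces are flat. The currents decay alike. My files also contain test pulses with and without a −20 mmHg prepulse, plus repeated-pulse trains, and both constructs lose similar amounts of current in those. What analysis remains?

**Accepted answer:** Your reading is sound, and you can finish with the standard analysis.

A normal-looking decay is doubtful when it comes from holding a probe against a cell. The cell relaxes, force declines, and deactivation can probably pass for inactivation. Your stimulus was servo-controlled suction, so that problem does not arise. Patches can adapt as well, but your prepulse recordings already address this.

1. Subtract the baseline and apply the same seal and noise criteria to both groups. Confirm that rested peaks are repeatable, since recovery can need ten seconds.
2. Normalise each patch to its maximum and fit I/Imax = 1/(1 + exp((P50 − P)/k)), with P as the size of the suction. Compare the midpoint, P50, to see whether sensitivity moved.
3. Pick three pressures close to saturation, usually between −50 and −60 mmHg. Divide each peak by the current at 500 ms and average within the patch. Wild type typically lands near 5.
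4. Divide the test peak following the prepulse by the test peak without it. Channels that merely deactivated will reopen, whereas inactivated ones resist, so similar reductions support similar inactivation.
5. Express each peak in a train relative to the first, and compare constructs at equal gaps. Both should decline progressively.
6. Compare groups statistically, counting patches rather than sweeps. Show confidence intervals so that readers can see how large a change you exclude.

If the numbers bear out your traces, state that the substitution did not detectably change stretch-evoked inactivation. Keep the stimulus in that sentence, because indentation may engage another gating pathway. You need no further experiment for this claim.

Groups have had mixed results on how far the two stimuli diverge. Should you later extend the claim to indentation, check it by recording these same constructs that way.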